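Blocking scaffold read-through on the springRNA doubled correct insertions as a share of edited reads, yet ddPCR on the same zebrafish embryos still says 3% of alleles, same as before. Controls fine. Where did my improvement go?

Most likely your improvement is in purity. In zebrafish embryos, blocking read-through tends to remove scaffold-containing alleles with little or no gain in exact ones. The sequencing figure is a share of edited reads, whereas ddPCR counts against all alleles. For example, 15% correct out of 20% edited and 30% correct out of 10% edited both give 3%.

There are three explanations worth checking:

1. Total editing fell. This is the likeliest, because losing read-through products shrinks the edited pool. If other indels fell too, the blocked guide may also be less active. In that case, check guide integrity, match the molar doses, and try 0.5, 1 and 2 times your current RNP dose while watching survival.

2. The ddPCR also counts read-through alleles. These contain the intended insert followed by scaffold bases, so an insert probe may bind both and hide a real gain. Wild-type and correct-insertion controls won't reveal this, so if the reads point this way, test a synthetic fragment of your commonest read-through allele. If it scores positive, move the probe across the junction where scaffold bases appear.

3. The sequencing denominator changed. Different filtering, or large deletions that remove a primer site, can hide unwanted alleles and inflate the correct share. Reanalyse both groups identically, and try a longer amplicon if they still disagree with ddPCR.

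The quickest test needs only your existing reads. For each embryo, count exact insertions, insertions with scaffold, other indels and unmodified reads, all over total aligned reads. If exact insertions are near 3% in both groups, it's the first explanation. If they doubled while exact plus scaffold insertions stayed near 3%, it's the second.

If yield really is flat and you need more, switch to a pegRNA with about 13 bases of homology beyond the insert. This can give several times more exact insertions, probably because the arm aligns the junction that end joining often repairs imprecisely. The gain varies by locus, so compare two or three primer binding site lengths, injecting into the same clutch alongside the original guide. If you stay with the springRNA, I'd keep the block, since the same yield with fewer unwanted alleles is useful in F0 embryos, although it won't reduce the number of founders you need to screen.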